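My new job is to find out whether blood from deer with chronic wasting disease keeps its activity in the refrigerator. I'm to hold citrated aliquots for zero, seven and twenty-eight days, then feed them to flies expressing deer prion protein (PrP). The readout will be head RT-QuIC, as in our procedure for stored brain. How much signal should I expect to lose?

I am inheriting a measurement from one material to track losses in another. That only works if the new material gives a starting signal, which the old procedure can't promise. Here it won't: brain yields seeding in these flies, but infected blood doesn't, perhaps because it holds too few prions or they propagate differently. Even day zero would read negative, and I might blame the collection.

Blood does make the flies lose climbing ability faster and die younger, so I'll follow those effects. Each storage time needs equally stored uninfected blood, with both fed to PrP flies and driver-matched non-PrP flies. I'll fit climbing slopes for three vials of 15 females and record deaths three times weekly. Once day-zero blood shows a PrP-dependent excess decline, I can ask whether refrigeration shrinks it, leaving negative RT-QuIC out of that judgement.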